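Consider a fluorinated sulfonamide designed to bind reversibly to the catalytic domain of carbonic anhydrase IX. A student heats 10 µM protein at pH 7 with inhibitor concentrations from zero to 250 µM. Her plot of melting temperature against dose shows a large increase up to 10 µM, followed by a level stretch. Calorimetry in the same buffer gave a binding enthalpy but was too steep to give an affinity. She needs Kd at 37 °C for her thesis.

The customary analysis fits all doses to an equilibrium model, but that model requires Tm to continue rising after saturation. For a given Tm, the inferred Kd is proportional to free ligand. Every point on the level stretch therefore drags the answer toward weaker binding, and the total error can be tenfold or more.

The student should anchor the curve where saturation begins.

First, she measures active protein accurately, because the result depends on it, and fills in doses between 5 and 20 µM.

Second, she sets up the model in kelvin and molar units:

Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

Ku(T) = exp(−ΔGu/RT)

ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]

Here Lt and Pt are total ligand and protein, T₀ is the melting temperature without ligand, and Tr is 310.15 K. The unfolding parameters ΔHu and ΔCp and binding enthalpy ΔHb stay fixed.

Third, and most importantly, she adjusts Kd(Tr) until the curve runs through T₀ and the first saturated point. The remaining points appear on her graph, below the curve, but carry no weight.

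Fourth, she repeats the titration at pH 5, where affinity is lower, with unfolding parameters determined there. She converts both results using the pKa values of the sulfonamide (pKs) and zinc-bound water (pKz):

Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

A match within roughly twofold supports her estimate, while a wider gap leaves it unconfirmed.

Finally, she repeats calorimetry near pH 10, where nanomolar binding is measurable. This matters because agreement across pH shows only consistency. Evidence for anchoring is limited, and its proposed basis, slow dissociation during heating, is unproven. She should not use it for covalent inhibitors, or for curves that level off far beyond one equivalent, where solubility may be responsible.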